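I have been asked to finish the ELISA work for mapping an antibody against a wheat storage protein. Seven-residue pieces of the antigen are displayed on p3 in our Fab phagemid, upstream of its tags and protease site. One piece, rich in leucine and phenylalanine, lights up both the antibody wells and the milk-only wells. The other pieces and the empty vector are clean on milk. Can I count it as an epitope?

I can't tell yet. A greasy peptide and that long tagged linker may be sticky together, and none of my clean clones contains that pairing. Changing blockers would leave it intact too. I'll join the same piece to p3 through three alanines, dropping the tags and any amber codon. Then I'll titrate both versions at equal virion counts on antibody and milk, alongside both empty vectors. If only the milk signal drops, the candidate stays. If it persists, I'll examine plastic and milk binding. Support for this fix is slim, so my comparison has to decide.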